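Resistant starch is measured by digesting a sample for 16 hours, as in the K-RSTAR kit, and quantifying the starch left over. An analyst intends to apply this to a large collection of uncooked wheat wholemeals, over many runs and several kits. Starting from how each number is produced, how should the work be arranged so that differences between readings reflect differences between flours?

Use one recorded lot of pancreatic α-amylase throughout. Whatever starch the digestion leaves is counted as resistant, so each reading depends on both flour and enzyme.

Write reading = R × k, where R is the flour's value with a chosen reference lot and k is the multiplier for that flour with the lot actually used. For wholemeal, k can reach 2, which is not a limit, at equal labelled activity. For kit controls and purified high-amylose bread wheat starch, it can simultaneously remain near 1. A control therefore cannot supply a flour's multiplier.

For flours A and B, the observed ratio is (RA/RB) × (kA/kB). Using the reference lot for both makes the second factor 1, without proving R accurate. Since multipliers may differ between flours, confirm any exact ratio with a second lot.

Carry a reference wholemeal in every run. Before changing lots, estimate k by assaying each kind of wholemeal and one control in triplicate with both. Pool if every multiplier is indistinguishable from 1, and otherwise remeasure the flours together with one lot.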